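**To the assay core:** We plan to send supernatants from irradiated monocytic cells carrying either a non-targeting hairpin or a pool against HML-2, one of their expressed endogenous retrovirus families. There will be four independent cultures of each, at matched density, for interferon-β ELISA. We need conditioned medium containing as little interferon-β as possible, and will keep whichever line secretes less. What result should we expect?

**Reply:** Comparing cells with and without a blocker gives the sum of everything the blocker changes. That misleads people when they assign the whole sum to one target. HML-2 hairpins can also lower distantly related retroviral families, possibly through interferon or NF-κB feedback, so this design could inflate an estimate of HML-2's own role.

You, however, are choosing a line by what it secretes. Other families may well fall in your cells, but the medium contains the same measured amount of interferon whichever family deserves the credit. Profiling them couldn't change your choice.

A lower reading with the pool is plausible, since retroviral double-stranded RNA can stimulate interferon, though we can't promise a size. Send the samples as planned. We'll run them against our usual standard curve, and you can keep the line that reads reproducibly lower.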